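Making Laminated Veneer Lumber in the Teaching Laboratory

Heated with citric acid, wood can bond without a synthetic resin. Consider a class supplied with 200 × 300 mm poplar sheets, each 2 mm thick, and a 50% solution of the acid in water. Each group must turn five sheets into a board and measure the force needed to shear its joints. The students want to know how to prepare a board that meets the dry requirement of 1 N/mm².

The essential rule is that treated wood must face untreated wood at every joint. Experience with household glue suggests covering both surfaces, yet doing so here can make the board fall apart. The acid reacts with lignin and carbohydrates, so bonding depends on intimate contact. A second coating may hinder contact, add steam or damage the wood, although none of these explanations has been tested.

Multiply the sheet area, 0.06 m², by 134 g/m² to obtain 8.04 g of solution. Spray this onto one side of each of four sheets and mark that side. Dry for six hours at 60 °C. Pile the sheets with marks uppermost and grain matching, finishing with the plain fifth sheet. Press at 180 °C, moving through 1.5, 3.0, 1.5 and 0.5 MPa with holds of 5, 10, 2.5 and 2.5 minutes. Then inspect the cut edges and test shear.

Since the evidence for the rule is qualitative, a class can usefully compare repeated boards with full one-sided, half two-sided and full two-sided coatings under the same conditions.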